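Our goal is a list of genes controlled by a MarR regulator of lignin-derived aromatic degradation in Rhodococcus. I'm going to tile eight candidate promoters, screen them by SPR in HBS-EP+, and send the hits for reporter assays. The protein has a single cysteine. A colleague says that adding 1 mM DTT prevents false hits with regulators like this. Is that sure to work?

No, but it is the right way to start. Bench experience with ForJ, another single-cysteine MarR repressor, is that oxidized protein responds strongly on every tiled probe and specific sites appear only with reductant. That hasn't been established for other regulators, and some MarR proteins instead let go of DNA when oxidized. If yours resembles ForJ, plain HBS-EP+ could make all eight promoters look like targets.

Include fresh 1 mM DTT in running and dilution buffers from the outset, and test 10, 100 and 1,000 nM protein. To learn whether it helps, run one promoter's tiles with and without DTT using a single batch. Do this before interpreting any screen in which every tile responds.

If DTT leaves isolated positives, keep it for all eight promoters. If binding remains everywhere, try dilution, salt or competitor, and look for aggregation. If it all disappears, raise the protein concentration and consider that binding may need oxidation. Send promoters with discrete sites for reporter assays first.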